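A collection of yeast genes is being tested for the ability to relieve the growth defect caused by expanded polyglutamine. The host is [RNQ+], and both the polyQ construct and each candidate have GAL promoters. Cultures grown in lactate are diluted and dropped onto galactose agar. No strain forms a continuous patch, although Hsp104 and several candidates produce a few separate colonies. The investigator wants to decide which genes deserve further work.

**1. Do these plates show that the candidates are inactive?**

They do not. Strongly expressed polyQ can aggregate in nearly all expressing cells within about six hours, leaving a simultaneously induced suppressor little time. Even Hsp104 may rescue only occasional cells. Discarding their colonies as spontaneous escapers creates false negatives, so count them. Colonies that recur across a candidate's transformants, but not with empty vector, favor suppression.

**2. How should the experiment be run to give a clear answer?**

The decisive change is a night of galactose induction before plating, which probably lets protected cells lose Rnq1 seeds and multiply.

Make fresh transformants from one [RNQ+] stock, including vector and Hsp104 controls, because long-propagated suppressor strains may already lack seeds. Grow independent clones with matched histories in selective lactate at 30°C. Move part of each into selective 2% galactose overnight, leaving the rest in lactate. Equalize densities and spot tenfold dilutions of both sets on selective galactose and glucose.

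Choose hits chiefly from the preinduced set, requiring reproducible, uniform growth beyond its vector control. Its glucose spots need not match, since polyQ kills some cells in the flask. Use colony counts from the lactate set as supporting evidence.

**3. Which checks make the conclusions trustworthy?**

The evidence for this procedure is narrow and qualitative, so pilot both routes with the controls. Adjust induction until Hsp104 grows evenly while vector is still inhibited. Avoid prolonged passaging, which can raise soluble Rnq1 even in controls.

Preinduction can enrich unrelated escapers, so retransform hits and verify polyQ expression. Compare Rnq1 in supernatant and pellet. To see whether a candidate erodes seeds itself, express it without polyQ and compare soluble Rnq1 with vector after one and seven days. Seed loss counts as suppression, but does not demonstrate protection of cells that keep the prion. For immediate protection, direct spotting remains the appropriate test.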